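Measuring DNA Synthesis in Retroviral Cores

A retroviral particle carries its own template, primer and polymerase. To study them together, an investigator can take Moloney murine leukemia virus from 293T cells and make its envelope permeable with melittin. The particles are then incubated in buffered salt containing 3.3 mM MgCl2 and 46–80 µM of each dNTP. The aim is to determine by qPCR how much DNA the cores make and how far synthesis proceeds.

Complete this mixture with 40–80 µM inositol hexakisphosphate (IP6) and 6.7 mM of either ATP or CTP. The ribonucleotide is easily overlooked because it is not a building block of DNA. Without it, however, yield drops and products of about 1.5 kb are almost absent. Equimolar GTP or UTP will not serve, nor will additional IP6, although each stabilizes cores. ATP and CTP thus probably act through something besides stabilization, by a mechanism still unresolved. Treat IP6 and one of these two ribonucleotides as standard components of the reaction.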